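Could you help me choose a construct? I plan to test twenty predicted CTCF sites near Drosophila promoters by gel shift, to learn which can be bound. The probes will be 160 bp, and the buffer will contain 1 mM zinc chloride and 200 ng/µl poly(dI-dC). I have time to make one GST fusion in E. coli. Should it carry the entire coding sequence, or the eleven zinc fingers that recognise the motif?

Most people would fret about indiscriminate DNA binding, but you already have plenty of competitor to suppress that. The choice turns instead on whether a recognition module works as well alone as in its usual company. Often it doesn't, because adjoining parts lend extra grip or keep it in shape. Immunologists meet this when an altered signalling protein scarcely binds an isolated receptor subunit but still attaches to cells, probably held by another subunit.

With the fingers, you would be doing the single-subunit test. Any resulting error would run towards false negatives, and you would cross off promoters that CTCF can bind.

Take the entire coding sequence. Drosophila CTCF's isolated fingers fail to shift some sites that the full-length protein shifts, so a blank with them is inconclusive. The evidence doesn't tell us how often, or whether lost contacts or poor folding are responsible.

Bacteria make enough active full-length fusion for your screen. Check that it is intact, at a calculated mass near 120 kDa, and lower the induction temperature if it breaks down. Begin with 0.2 µg per reaction, and separate the large complexes on a 3.5% native gel in TAE at 4°C and 12 V/cm for three hours. Include GST alone, an unrelated probe and a known site, and call a candidate negative only when it resists a titration that shifts the known site.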